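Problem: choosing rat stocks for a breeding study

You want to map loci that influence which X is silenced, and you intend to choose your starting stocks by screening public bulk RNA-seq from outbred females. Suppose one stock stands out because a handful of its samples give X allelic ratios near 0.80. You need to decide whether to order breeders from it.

Check the samples before choosing the stock. Public rat data include a small number of samples whose allelic imbalance extends to the autosomes, so a high X ratio alone does not demonstrate skewed inactivation.

For all samples from all stocks, repeat the same calling, filtering and folded fitting on the two autosomes most like the X in size. Exclude a sample when either result is 0.60 or higher, which is a reasonable working limit. Rank the stocks again, and pursue this one only if it still stands out.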